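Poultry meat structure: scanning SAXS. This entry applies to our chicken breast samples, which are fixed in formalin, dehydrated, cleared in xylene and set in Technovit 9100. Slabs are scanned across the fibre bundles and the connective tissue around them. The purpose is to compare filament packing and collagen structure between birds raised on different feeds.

1. Keep an untreated piece and one withdrawn just before embedding. These show which peaks existed and at what stage any were lost.
2. Run a pilot at your working thickness. Our expectations come from very little material, all bovine, and thin sections may scatter too weakly.
3. Multiply the untreated muscle peak positions by about 1.4. The lattice can survive embedding with spacings about 30% smaller, so fresh-tissue windows miss it.
4. Refine those positions on summed equatorial data, then fit each pixel with two Gaussians and a background. Leave the bounds wide, because the peaks broaden.
5. Verify a position ratio near √3 and scattering across the fibres, since these identify the (1,0) and (1,1) pair.
6. Inspect summed meridional data at q = 2πn/D, for D of 64–67 nm, before fitting collagen. Tough as it is, collagen can lose every peak in this resin, so a blank profile says nothing about feed. Use formalin-only pieces for its period.
7. Label muscle spacings, d = 2π/q, as processed values, because they include shrinkage.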